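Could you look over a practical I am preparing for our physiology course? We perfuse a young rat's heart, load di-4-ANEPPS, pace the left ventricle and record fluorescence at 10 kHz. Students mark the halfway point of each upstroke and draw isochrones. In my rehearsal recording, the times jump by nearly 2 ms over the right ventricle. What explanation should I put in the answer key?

Look at the raw traces first. In mice paced this way, right ventricular upstrokes often finish with a slow second phase, probably from the septum beneath the thin wall. That postpones the halfway point by around 2 ms, enough to create your whole jump. Have students flag this shape and retime all traces at the derivative peak of the first fast rise, which removes roughly half the error in mice. Those estimates are tentative and may differ in rats, so compare against the steepest downstroke of unipolar electrograms before teaching the jump as physiology.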